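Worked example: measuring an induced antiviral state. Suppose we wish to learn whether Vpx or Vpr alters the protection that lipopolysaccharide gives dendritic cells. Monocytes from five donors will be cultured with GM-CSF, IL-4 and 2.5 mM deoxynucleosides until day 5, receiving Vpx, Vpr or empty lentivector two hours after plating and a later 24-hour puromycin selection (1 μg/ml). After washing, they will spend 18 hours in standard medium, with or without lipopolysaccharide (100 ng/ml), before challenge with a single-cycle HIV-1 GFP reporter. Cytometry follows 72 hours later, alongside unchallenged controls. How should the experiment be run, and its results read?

Let's follow a monocyte. Its SAMHD1 would normally starve the incoming vector of nucleotides, but our deoxynucleosides bypass that block, so all three groups can be transduced and survive puromycin. Might it sense the vector and become antiviral early? That would matter if activation lasted for days and left lipopolysaccharide little to add. Modest priming is likelier, and we can check CD86 and MX1 against untransduced cells.

Now we wash. Over 18 hours, active SAMHD1 should drain the extra nucleotides, making carryover minor. Empty-vector and Vpr cells become restrictive again, while Vpx cells stay permissive. Meanwhile, lipopolysaccharide induces interferon, so protection is in place at challenge. Our baselines will differ, which is manageable provided control infection stays well above background.

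We can therefore run this as planned, choosing a reporter dose that gives measurable, unsaturated infection and gating live cells against unchallenged controls. For each donor and vector, we divide the GFP-positive percentage without lipopolysaccharide by that with it. We expect strong protection with empty vector. A smaller ratio with Vpx or Vpr means weakened protection, whereas more infection with an unchanged ratio means only greater permissiveness.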